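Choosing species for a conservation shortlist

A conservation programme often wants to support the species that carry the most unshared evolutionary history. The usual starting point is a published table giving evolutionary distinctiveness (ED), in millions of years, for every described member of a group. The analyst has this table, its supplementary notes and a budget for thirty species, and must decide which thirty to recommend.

Before sorting, separate scores calculated from the tree from those imputed for missing species. The former can hold up despite incomplete sampling, while the latter run high or low depending on the method. Add missing species to a dated phylogeny within their genera or families, sample many complete trees, and rank by median recalculated ED. Failing that, require independent evidence, such as a dated divergence, before an imputed score admits or excludes anything. Findings on these biases are mixed, so compare old and new scores in your own group.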